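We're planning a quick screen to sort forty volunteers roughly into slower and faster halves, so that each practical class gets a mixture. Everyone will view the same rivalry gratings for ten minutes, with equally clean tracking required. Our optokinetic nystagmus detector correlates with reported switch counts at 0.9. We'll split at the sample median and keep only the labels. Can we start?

Automated counts can squeeze a range, by adding a similar number of false events to everyone while dropping a proportion of the real ones. This probably explains why nystagmus detectors tend to flatter slow switchers and shortchange fast ones, understating the distance between them.

That may well happen in your screen, but it does harm only when the distances or absolute rates are used. A shared squeeze preserves order, and your median moves with the scores. Ordinary noise may swap some people near the middle, which a rough sort can tolerate.

So yes, start. Rank the raw counts, split them at the median, and fill each class from both halves.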